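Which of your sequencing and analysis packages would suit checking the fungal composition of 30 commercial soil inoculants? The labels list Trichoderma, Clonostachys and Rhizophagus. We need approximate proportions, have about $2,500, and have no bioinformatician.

The best fit is ITS2 amplicon sequencing with DNA extraction and an analysis that includes sliding-window quality trimming, which cuts each read where it becomes unreliable. Trichoderma reads can lose quality midway and be discarded by standard processing, so without this step a good product could appear to contain none.

I don't have a package list or current prices to quote, but at typical rates of roughly $50 to $80 per sample, 30 products would cost $1,500 to $2,400. Check whether analysis carries a separate fee.

I would request a quote covering the following:

1. Ask for extraction with thorough bead beating and inhibitor removal, because spores are tough and peat or clay carriers interfere. Send about 5 to 10 g of each well-mixed product.
2. Specify Illumina paired 250 or 300 base reads, aiming for 30,000 to 50,000 pairs per sample. The primers must cover arbuscular mycorrhizal fungi, since some common ones underdetect Rhizophagus.
3. Include an extraction blank, a known mixture containing your three genera and, if affordable, duplicate extractions of three products. That makes 35 samples, so you need a total price below about $71 each.
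4. Ask the analyst to run paired-end Trimmomatic with SLIDINGWINDOW:5:20 before filtering, with no fixed-length truncation. Have them confirm that all three genera are recovered from the known mixture, since trimming can lose fungi with longer ITS2 regions.
5. Have the results classified against UNITE and delivered as a spreadsheet of genus percentages, with bar charts, each sample's read losses, a short interpretation and the raw files. You won't need a bioinformatician to use those.

The percentages will be shares of fungal sequences, which only loosely reflect the spore or CFU counts on labels. Rhizophagus is often added at far lower counts than Trichoderma, so it can be nearly invisible even in a correctly labeled product. Before calling it absent, check by wet sieving and microscopy or targeted qPCR. Expect genus names too, as ITS2 separates Trichoderma species poorly.

If you only need amounts of those three fungi, qPCR is the better choice, though it misses unlisted ones. If you need to know they are alive, use dilution plating for Trichoderma and Clonostachys and a root colonization test for Rhizophagus.

Keep some of each product, with its lot number, for following up any apparent mismatch.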